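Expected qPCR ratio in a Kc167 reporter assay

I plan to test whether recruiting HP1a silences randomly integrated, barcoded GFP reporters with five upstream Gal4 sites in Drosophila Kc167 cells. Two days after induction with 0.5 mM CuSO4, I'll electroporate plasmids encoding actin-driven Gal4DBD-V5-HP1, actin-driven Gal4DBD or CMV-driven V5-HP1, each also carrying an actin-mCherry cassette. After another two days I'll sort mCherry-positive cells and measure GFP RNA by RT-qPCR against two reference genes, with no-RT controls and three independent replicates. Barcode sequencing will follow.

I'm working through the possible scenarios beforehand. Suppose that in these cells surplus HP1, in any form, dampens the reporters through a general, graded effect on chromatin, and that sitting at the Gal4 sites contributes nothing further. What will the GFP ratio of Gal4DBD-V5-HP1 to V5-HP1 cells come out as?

The ratio will most likely come out below 1, even though tethering contributes nothing in your scenario.

A ratio of 1 would require the two plasmids to supply similar amounts of functional HP1, and they use different promoters. The Drosophila actin promoter is very strong in Kc167 cells, whereas CMV, despite its strength in mammalian cells, is generally weak in fly cells. The Gal4DBD-V5-HP1 cells should therefore carry a much larger HP1 surplus. Because you are supposing a graded effect, more HP1 means less GFP RNA. The V5-HP1 cells will probably sit close to the Gal4DBD control, with the fusion cells below both. How far below depends on the protein levels and the dose response, so no exact figure can be predicted.

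Sorting will not even this out. The mCherry has its own actin promoter, so it shows that a cell received plasmid without showing how much HP1 it makes. Reference genes and replicates also leave the dose difference intact. You would get a reproducible result that looks just like silencing by recruitment, and barcode sequencing would inherit the same bias.

Move V5-HP1 onto the same actin promoter, and compare the two proteins by anti-V5 immunoblot in sorted cells, adjusting plasmid amounts if needed. With expression matched, your scenario predicts a ratio near 1, with both HP1 groups below Gal4DBD alone. A ratio clearly below 1 would then point to tethering.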